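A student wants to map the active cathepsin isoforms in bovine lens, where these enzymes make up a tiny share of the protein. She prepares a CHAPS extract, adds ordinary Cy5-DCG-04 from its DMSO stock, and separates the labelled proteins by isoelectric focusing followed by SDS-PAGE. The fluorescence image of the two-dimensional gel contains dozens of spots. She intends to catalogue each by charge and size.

Ordinary Cy5-DCG-04 is an ethyl ester, and when proteases are scarce in an extract, most of what it labels can be other proteins.

**1. Why doesn't a second dimension solve this?**

The unwanted labelling happens in the tube. Better separation merely turns nonspecific bands into nonspecific spots, and extra probe may strengthen them.

**2. What should she change?**

She should hydrolyse the probe to its free acid, using 10 mM NaOH in 10% DMSO for one hour in darkness, right before the experiment. She then labels for an hour at 1 µM in pH 5.5 buffer containing DTT. The exposed carboxylate probably helps seat the probe in the active site, as it does in E-64. The ester's advantage, crossing membranes, is irrelevant in an extract.

**3. Which spots belong in her catalogue?**

Only those prevented by a 30-minute preincubation with 10 µM E-64 belong there. Because the benefit is not well quantified, she should test both forms with and without inhibitor at equal loads. Inhibitor-sensitive spots should persist with the acid while others fade.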